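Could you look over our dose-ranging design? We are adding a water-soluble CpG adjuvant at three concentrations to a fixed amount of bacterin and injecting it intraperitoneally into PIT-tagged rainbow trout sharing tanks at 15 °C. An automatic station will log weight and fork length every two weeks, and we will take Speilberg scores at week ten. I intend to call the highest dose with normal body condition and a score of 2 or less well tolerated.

A dose could meet both criteria while causing substantial reactions. Water-based CpG formulations can distend trout with fluid, which raises your station's condition factor, K = 100 × weight (g) / fork length (cm)³. Meanwhile, Speilberg scoring ignores pigment below grade 5, although bacterin alone can pigment trout that have no adhesions. Here is my plan.

First, tag four more groups: uninjected, buffer only, bacterin only and oil-adjuvanted bacterin. They let you distinguish the effects of injection, antigen and adjuvant against a familiar benchmark.

Second, add a necropsy at week three, because swelling may be gone by week ten. Have the station operator flag swollen bellies at every weighing too.

Third, and most important, record each reaction in its own right. Assess distension in the intact fish, slit the belly clear of the needle track, and log fluid apart from vaccine remnants. Expose the fat under the track. Next to the Speilberg value, enter one grade for pigment and another for adhesions, using 0, 1, 2 and 3 for none, single, moderate and extensive. Even these can stay low in a swollen fish, so use the tags to match each K to its fluid finding.

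Fourth, put the injection site with attached fat, heart, liver, spleen and anterior kidney into fixative, including those from unremarkable fish. Order hematoxylin and eosin for inflammation and necrosis, and martius scarlet blue to pick out fibrin in red. Deposits within vessels suggest thrombosis, but compare their location and frequency with that week's controls before implicating a dose.

Finally, run Kruskal–Wallis followed by Dunn's tests for each score at each necropsy, and list the number affected out of the number examined for every finding.

There is too little evidence to predict which dose will cause fluid or how long it will last. Keep the examiner blind to dose and let your own observations set the limit.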